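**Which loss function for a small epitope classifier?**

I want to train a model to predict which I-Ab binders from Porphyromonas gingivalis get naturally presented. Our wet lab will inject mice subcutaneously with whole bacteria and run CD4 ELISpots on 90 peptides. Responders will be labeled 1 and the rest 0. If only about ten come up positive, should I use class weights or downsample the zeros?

First change those zeros to "unknown" and ask the lab to prime with peptides. After subcutaneous P. gingivalis injection, a naturally presented epitope can score negative in peptide recall. This rests on a lone example with no priming control, so it gives you no error rate to correct with. Neither weighting nor downsampling repairs wrong labels.

Have them immunize with nine-peptide pools (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant), keeping adjuvant-only controls. On day 12, they should recall CD4 cells with three-peptide subpools and killed bacteria in separate wells. Where both respond, the subpool goes into new mice for testing against single peptides and bacteria. Priming expands the rare cells, and bacterial recall asks whether processing produces their epitope, which is your actual target.

Label peptides passing both recalls 1. Use 0 for those whose primed cells respond to peptide but ignore bacteria, and omit those left unresolved. Then fit a regularized model with ordinary binary cross-entropy on those labels, without downsampling.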